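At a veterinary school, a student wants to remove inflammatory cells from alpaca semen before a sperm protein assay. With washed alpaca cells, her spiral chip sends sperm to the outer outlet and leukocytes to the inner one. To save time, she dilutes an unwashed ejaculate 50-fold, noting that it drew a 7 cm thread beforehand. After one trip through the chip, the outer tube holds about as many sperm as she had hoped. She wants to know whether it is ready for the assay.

**Question 1. Does her sperm count show that the separation worked?**

No. In viscous, unwashed semen, sperm can focus normally while most leukocyte-sized particles move outward and leave with them. Gel-like material is suspected of surviving dilution and taking their place at the inner wall. A feed that looks watery can therefore still fail, and she must measure the large particles directly.

**Question 2. What procedure should she follow?**

She should recirculate, treating the first one or two passes as conditioning and relying on later ones for purification.

She begins by grading the thread after allowing for liquefaction: up to 2 cm is low, 2-4 cm is intermediate, and anything longer is high. Intermediate and high grades both warn of interference. She then prepares enough 50-fold dilution to stay above the dead volume after four halvings. For example, 40 mL leaves about 2.5 mL, and parallel chips would raise the volume needed.

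For a test run, she adds fluorescent 10-µm beads as leukocyte stand-ins and 6-µm beads as sperm tracers. Keeping her washed-cell flow rate, she makes four passes, always discarding the inner output and returning the outer one. After each, she counts beads and sperm, and she uses imaging to check whether the large beads have regained the inner wall. She stops at her purity target. If they never refocus, she dilutes further or washes first.

**Question 3. Can the first pass predict her final purity?**

It cannot. Total carryover equals c1 × c2 × … × cn, where each c is the fraction of beads retained in that pass. Early values may be close to one, but later values can drop sharply, apparently because the gel has been disrupted or discarded. Reusing the first value could make her abandon a workable separation.

This behavior has limited support from beads in one channel design, and it may differ in alpacas. She should check that the tracers follow her sperm and stain the product for real leukocytes. A clean fraction also says nothing about motility or viability.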